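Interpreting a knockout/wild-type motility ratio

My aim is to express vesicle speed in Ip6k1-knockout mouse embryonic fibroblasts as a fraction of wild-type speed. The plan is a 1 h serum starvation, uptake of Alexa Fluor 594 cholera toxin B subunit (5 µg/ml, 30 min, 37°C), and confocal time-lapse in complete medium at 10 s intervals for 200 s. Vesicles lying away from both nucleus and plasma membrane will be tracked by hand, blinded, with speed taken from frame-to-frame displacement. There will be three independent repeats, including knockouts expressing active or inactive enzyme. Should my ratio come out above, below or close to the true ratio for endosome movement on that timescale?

Let's start with what we measure: the distance a labelled vesicle shifts in 10 s, averaged for the knockout and divided by the same average for wild type. We miss brief runs and reversals between frames, so this isn't instantaneous motor speed, but it matches the timescale you asked about.

Now suppose the lines bind different amounts of toxin B subunit because their surface GM1 differs. That would matter for an uptake assay, but we read positions, and a spot half as bright still moves the same distance. To shift our ratio, labelling would have to differ enough to hide a whole class of vesicles or redirect the tracer into compartments that move differently. At 5 µg/ml for 30 minutes we expect plenty of bright endosomes, and nothing given suggests such a large difference.

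Could clicking error inflate the slower line's speed and pull the ratio towards one? Take a rough error of 0.1 µm per step, with illustrative true steps of 1.0 and 0.5 µm. These combine approximately in quadrature, giving 1.005 and 0.51 µm, so a ratio of 0.50 becomes 0.51. It matters only if knockout vesicles barely move.

We should therefore get a ratio close to the true one for labelled endosomes in that region at 10 s resolution. Go ahead as planned. If the knockout is slower, rescue by active but not inactive enzyme would tie the defect to IP6K1 catalysis.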